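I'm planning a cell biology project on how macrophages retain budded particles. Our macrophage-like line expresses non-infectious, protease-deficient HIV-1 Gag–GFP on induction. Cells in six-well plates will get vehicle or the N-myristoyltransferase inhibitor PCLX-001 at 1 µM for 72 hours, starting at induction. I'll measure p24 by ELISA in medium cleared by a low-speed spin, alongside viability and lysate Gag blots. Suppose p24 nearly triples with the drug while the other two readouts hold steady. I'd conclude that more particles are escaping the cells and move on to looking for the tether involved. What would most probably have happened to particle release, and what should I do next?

What does this drug do to Gag itself? Gag needs its N-terminal myristate to bind the plasma membrane and bud. The inhibitor is present from induction, so much of the new Gag should lack it. I would expect fewer particles. A steady lysate blot does not argue otherwise, since unmyristoylated Gag is still made.

Could a lost tether outweigh that? The drug affects many host proteins, so it is possible. But removing a tether only frees particles that have already budded. That makes it a poor first explanation.

What does the spin leave in the medium? It leaves particles, but also small vesicles and free protein. The ELISA can count Gag in any of them. Unmyristoylated Gag stays largely cytosolic and could escape from damaged cells. Does steady viability exclude that? Not really. A small fraction of cells leaking over 72 hours could supply considerable antigen without visibly changing viability or the lysate pool.

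Does the protease defect matter beyond safety? Yes. It leaves capsid inside uncleaved Gag, and many p24 assays detect that form poorly. Immature lattices also resist mild detergent and can hide epitopes. Unassembled Gag may therefore give more signal per molecule. The reading could triple without three times as much Gag in the medium.

I think true particle release most probably fell, and the extra p24 reflects Gag outside genuine budded particles. I am fairly confident about the direction, but less sure how that Gag got out.

I would hold off on the tether search. Pellet the cleared medium through a 20% sucrose cushion. Then compare pellet, supernatant and lysate by denaturing Gag blot. I expect less pelleted Gag relative to lysate with the drug. If it rises instead, check that it resists added protease unless detergent is present before calling it enveloped particles.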